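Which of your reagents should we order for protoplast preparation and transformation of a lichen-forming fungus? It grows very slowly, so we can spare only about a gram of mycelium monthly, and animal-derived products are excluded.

I don't sell reagents, but I'd order a microbial wall-digesting enzyme such as VinoTaste Pro, plus Yatalase for its chitinase activity. Add sorbitol, sucrose, mannitol, KCl, MES, Tris, calcium chloride, PEG 4000, hygromycin B and 40 µm strainers. You'll also need a resistance plasmid with an ascomycete promoter, assuming yours is an ascomycete, ideally carrying GFP.

Get a written animal-origin statement before buying each enzyme, because microbial products can be made using animal materials, including crustacean chitin. If Yatalase fails that check, use VinoTaste alone or with a certified recombinant chitinase. Avoid snail enzymes, BSA, heparin and casein or meat peptones. You can usually omit BSA, and soy peptone replaces tryptone for growing the plasmid.

With only a gram a month, rehearse on a fast-growing fungus, then run 50 to 100 mg pilot digests. Use young growth, gently fragmented and allowed to recover in liquid medium, since old compact colonies digest poorly. Start with 20 mg/mL VinoTaste, with and without 5 mg/mL Yatalase, in 0.5 to 1 mL of 0.7 M KCl buffered to pH 5.8. Incubate at about 25°C and inspect hourly. Set up a kill curve with tiny fragments at 10 to 100 µg/mL hygromycin at the same time.

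Confirm regeneration on sucrose-stabilised medium before committing a whole harvest, as it may take weeks. Then try one to ten million protoplasts in sorbitol buffer with 5 µg of DNA, 40% PEG and 50 mM calcium chloride, allowing several days of recovery before selection. Keep no-DNA controls with and without drug. If protoplasts regenerate but won't transform, compare mannitol and sucrose with sorbitol in the buffer and PEG solution, since the sugar matters greatly in some fungi, though it may not in yours.

If you only need transformants, I'd try Agrobacterium first. It works in Umbilicaria muehlenbergii and Cladonia macilenta, needs little tissue and avoids the enzyme sourcing problem. For that, order a disarmed strain such as AGL1, a fungal binary vector, acetosyringone (used at 200 µM) and cefotaxime.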